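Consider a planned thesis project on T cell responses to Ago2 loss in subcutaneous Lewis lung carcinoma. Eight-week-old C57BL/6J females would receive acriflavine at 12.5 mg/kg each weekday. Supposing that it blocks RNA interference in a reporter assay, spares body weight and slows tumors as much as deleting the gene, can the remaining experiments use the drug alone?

Those observations cannot establish an immune mechanism, and neither can a rescue. In these tumors, deletion brings leukocytes in and restrains growth through adaptive immunity. Acriflavine leaves about half the usual number and works even without T and B cells.

This pattern is not uniform across laboratories, so test it locally. Harvest vehicle, drug and knockout tumors together and count CD45+ cells per milligram. Then repeat both growth comparisons in normal and Rag2-deficient hosts. Keep working with the knockout unless the drug shares both its direction of infiltration and its need for adaptive immunity.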